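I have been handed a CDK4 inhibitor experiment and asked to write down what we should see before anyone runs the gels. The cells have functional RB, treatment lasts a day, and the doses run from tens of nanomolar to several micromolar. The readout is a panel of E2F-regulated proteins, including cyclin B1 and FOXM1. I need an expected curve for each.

Each band averages cells wherever they have stopped in the cycle. G1 arrest drains these proteins, while G2/M cells hold plenty, so I cannot assume that more drug means less signal. I will compare my doses with the compound's Ki values across the CDKs, allowing for cellular ATP. If the highest plausibly reaches CDK1 or CDK2, I will draw a dip followed by partial recovery for several proteins. That mechanism is unproven, so I will check those doses for G2/M accumulation by DNA staining and for growth inhibition in RB-deficient cells.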